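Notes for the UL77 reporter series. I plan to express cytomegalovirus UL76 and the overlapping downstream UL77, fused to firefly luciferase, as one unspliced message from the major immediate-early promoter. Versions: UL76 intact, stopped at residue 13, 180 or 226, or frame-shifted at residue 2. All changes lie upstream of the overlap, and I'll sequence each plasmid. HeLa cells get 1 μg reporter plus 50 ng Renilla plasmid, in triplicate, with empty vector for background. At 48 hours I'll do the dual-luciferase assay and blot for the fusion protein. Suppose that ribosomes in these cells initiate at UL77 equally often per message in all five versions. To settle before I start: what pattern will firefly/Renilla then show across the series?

The message is unspliced, which matters because early stops in UL76 might otherwise trigger nonsense-mediated decay and lower firefly output through RNA loss. Efficient decay usually depends on an exon junction complex downstream of the stop, and none of these versions will have one. A long untranslated stretch after a stop can also promote decay, but even intact UL76 terminates with roughly 3.5 kb of UL77 and luciferase still ahead. The earliest stop adds only about 1 kb to a feature that all five share, so I expect little difference in message levels.

The promoter is identical, and the changes lie upstream of the overlap, so every version makes the same fusion protein with the same activity and stability. Renilla corrects for transfection efficiency. Similar message levels and equal initiation per message should then give similar amounts of enzyme.

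Expected pattern: firefly/Renilla will be approximately flat. Setting intact UL76 to 1, the stops at 13, 180 and 226 and the frameshift should all be near 1, with comparable fusion bands on the blot.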